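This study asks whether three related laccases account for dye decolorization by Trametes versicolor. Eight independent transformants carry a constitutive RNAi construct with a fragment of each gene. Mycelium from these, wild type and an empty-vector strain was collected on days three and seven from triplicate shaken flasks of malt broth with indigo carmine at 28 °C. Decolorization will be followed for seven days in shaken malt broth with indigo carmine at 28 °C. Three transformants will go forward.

Rank the transformants on each laccase separately, using the mycelium already collected. Such a ranking can mislead when lines are screened in culture and then tested somewhere else, such as a living host, where silenced genes may escape. Here the RNA and the color readings come from the same medium, temperature and period, so the flask screen is sufficient.

The analysis will proceed as follows.

1. Confirm from the wild-type samples that each laccase is expressed on at least one of the two harvest days.
2. Assay the three targets and any untargeted laccases by qPCR. Place primers outside the cloned fragments so that the construct's own transcript is not counted, and verify that efficiencies are close to 100%.
3. Subtract the mean Cq of stable reference genes from each target Cq to obtain ΔCq. Subtract the same day's wild-type ΔCq to obtain ΔΔCq, and report 2^(−ΔΔCq) with its spread across flasks. Treat the empty-vector strain identically.
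4. Advance the three lines with the strongest reduction across all targets, inspecting each gene and noting which transcripts are most abundant. Exclude lines with marked growth defects. If one laccase is unaffected in every line, revise the construct or confine conclusions to the other two.
5. Follow dye absorbance in at least three flasks per strain, including both controls and uninoculated broth. Record dry biomass so that slow growth is not mistaken for low enzyme output.
6. During that run, repeat the transcript measurements and assay total laccase activity in the supernatant, since activity may fall less than RNA does.

We will attribute slower decolorization to the silenced laccases if independent lines agree and the empty-vector strain behaves like wild type. The conclusion will be stated for these broth conditions.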